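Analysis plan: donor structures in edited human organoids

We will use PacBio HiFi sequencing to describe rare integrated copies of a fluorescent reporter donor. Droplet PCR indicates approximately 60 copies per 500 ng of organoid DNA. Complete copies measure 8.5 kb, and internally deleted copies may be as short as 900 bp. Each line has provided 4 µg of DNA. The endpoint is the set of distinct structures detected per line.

With only dozens of templates spanning a ninefold length range, extensive amplification must preserve long molecules, whichever sequencer follows. Compounded efficiency guesses would suggest fractionating, but they overstate short-product dominance across purified rounds.

After six pre-amplification cycles and two molecular-barcoding cycles, each stage followed by cleanup, we will perform four ten-cycle long-range rounds with ten-minute extensions at 65°C. Between rounds, 10 µl of a 30 µl eluate from 1.0× beads will enter fresh mix.

A pilot will check HiFi input requirements and compare lengths with limiting dilution. Only missing long products will trigger fractionation.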